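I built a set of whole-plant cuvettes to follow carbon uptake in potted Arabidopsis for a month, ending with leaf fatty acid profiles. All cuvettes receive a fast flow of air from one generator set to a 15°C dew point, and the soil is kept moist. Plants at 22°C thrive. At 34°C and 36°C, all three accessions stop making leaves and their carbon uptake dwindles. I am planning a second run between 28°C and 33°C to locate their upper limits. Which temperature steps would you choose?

The shared 15°C dew point stands out. It supplies about 1.7 kPa of water vapor, which is roughly 65% relative humidity at 22°C but only about 30% in your hot cuvettes. Potted Arabidopsis needs around 80% or more to grow for weeks above 32°C, and with that it can manage 36°C. Moist soil is no substitute, probably because uptake lags behind transpiration. Your failures therefore do not establish heat limits, and I would repeat the same temperatures first.

1. Humidify the hot cuvettes separately. Reaching 80% takes a dew point just over 30°C at 34°C, and just over 32°C at 36°C. Warm the tubing to prevent condensation, and check that your analyzer accepts air this moist.
2. Log humidity and temperature beside the leaves at full flow, and hold at least 80% throughout.
3. Match the vapor pressure deficits using VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), with T in °C and RH in percent. Your present supply gives about 4.2 kPa at 36°C. At 80% this drops to 1.2, near the controls' 0.9.
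4. Give fresh seedlings seven days at 17°C before loading them, using continuous light at 120–150 µmol m⁻² s⁻¹.
5. Begin with one accession at 36°C and 60%, 80% and 85% humidity. The recommended minimum reflects experience in just one laboratory, and this will show what your apparatus needs.
6. Run all three accessions at a humidity that works, scoring new leaves as well as carbon uptake. Do not score seed set, since even growing plants will be sterile at 36°C.
7. Sample expanded rosette leaves after 25–30 days and measure their fatty acid methyl esters by gas chromatography. The double bond index, Σ(mol% × number of double bonds)/100, should be roughly 1.5 in wild type acclimated to 36°C.

Only then use finer temperature steps, quoting each limit with the humidity at which you found it.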